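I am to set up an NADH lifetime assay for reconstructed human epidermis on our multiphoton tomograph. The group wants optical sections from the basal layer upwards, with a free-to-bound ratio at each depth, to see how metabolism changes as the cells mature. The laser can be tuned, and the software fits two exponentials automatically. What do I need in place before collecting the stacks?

I should sweep the excitation at each depth before trusting any ratio. Undifferentiated neonatal human keratinocyte monolayers gain about 50% in mean lifetime from 725 to 810 nm, plausibly through keratin being mistaken for bound NADH. That is established for monolayers, but I can't assume layered tissue escapes, especially as its keratins change with depth. Good fits won't reassure me.

I'll use 725, 750, 780 and 810 nm on the same fields, then 725 nm once more for photodamage. I need matched power and pulse width, comparable counts, and fibroblasts in the same buffer.

If only the epidermis rises, I have interference of unknown identity. If both rise, or the tissue hovers at 1.5 ns, I'll have no clear answer and will assume interference anyway. If it stays short and flat, I'll analyse normally at 725–750 nm.

Otherwise I'll try one setting within 720–750 nm, beneath the rise, collecting near 470 nm. With no proof that this improves accuracy, I'll mark the ratios as apparent and require independent metabolic evidence before interpreting a depth gradient.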